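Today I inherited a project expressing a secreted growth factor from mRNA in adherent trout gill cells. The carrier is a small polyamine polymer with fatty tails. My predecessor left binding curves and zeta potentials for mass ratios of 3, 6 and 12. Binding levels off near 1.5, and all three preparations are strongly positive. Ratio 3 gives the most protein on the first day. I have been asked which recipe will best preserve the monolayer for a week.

My instinct is ratio 3, since it has the least polycation. But nothing in this folder gives a diameter. Enough polymer to bind RNA may be too little to keep particles apart, even above +40 mV. Aggregates settling onto the cells could explain that high output and also make ratio 3 the harshest.

So I will first size all three after our real mixing time, then in medium at the fish cells' culture temperature, with viability measured at equal RNA doses. If ratio 3 is micron-sized, I will remake it at pH 5.4 with the same amounts, alongside buffer-only and polymer-only wells. Shrinkage plus better survival would point to aggregation, although pH could change other things. Large, early puncta of labeled RNA in images at 4, 8 and 24 hours would support settling.

I will choose on week-long secretion among dispersed, tolerated recipes, trying more polymer before acidic mixing, which may weaken delivery. I cannot assume this behavior extends to our polymer or to trout cells, so these measurements must decide.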